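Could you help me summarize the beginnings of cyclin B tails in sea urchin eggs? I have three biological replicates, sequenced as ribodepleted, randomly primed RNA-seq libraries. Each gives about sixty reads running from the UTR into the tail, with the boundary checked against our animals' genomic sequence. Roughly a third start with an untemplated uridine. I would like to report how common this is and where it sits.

You can tabulate these reads directly. Abundant uridine at the start of a tail is suspect when it comes from 3′ adapter ligation followed by gene-specific PCR, which can show far more than other preparations do. Your libraries were randomly primed from ribodepleted RNA, so they never went through that procedure, and there is no amplicon result needing a second method.

1. Keep your verified boundary and number the tail bases from it, applying your normal quality and duplicate filters.
2. For each position, divide the reads carrying uridine by the reads that extend that far.
3. Give counts and a binomial confidence interval for each replicate. With sixty reads and a fraction near one third, expect a 95% interval of about twelve percentage points either way.
4. Plot the replicates together, stopping where coverage becomes sparse, and note how often uridine is followed by adenosine in the same read.

Then report that roughly a third of the sampled tails begin with uridine. Confine the description to the first positions, since these fragments need not reach the tail's end.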